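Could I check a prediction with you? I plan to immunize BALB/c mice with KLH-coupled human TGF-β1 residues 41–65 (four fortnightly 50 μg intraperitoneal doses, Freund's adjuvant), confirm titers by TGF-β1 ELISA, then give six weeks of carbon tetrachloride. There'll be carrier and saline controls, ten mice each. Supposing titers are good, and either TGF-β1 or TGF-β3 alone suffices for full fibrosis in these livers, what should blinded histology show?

Let's stand where a hepatic stellate cell stands. After each carbon tetrachloride dose, nearby hepatocytes die, macrophages arrive, and latent TGF-β is activated close to our surface. Over the following minutes, either an antibody catches it or it reaches our receptors. On your assumption, we make a full collagen response to either isoform, so we stay quiet only if both are intercepted, after every dose, for six weeks.

Could the antibodies catch TGF-β3 too? That's worth asking, because the isoforms share roughly two-thirds of this stretch, and some cross-binding is plausible. But the longest shared runs lie around the cysteines, where the folded protein's disulfide core limits access. The more accessible loop and helix, around residues 50–60, differ considerably. Human and mouse mature TGF-β1 are nearly identical, so we expect recognition of mouse TGF-β1, with much weaker recognition of TGF-β3. To change the outcome, that cross-reactive fraction would have to neutralize most of the TGF-β3 released right beside us. That is unlikely.

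We might also wonder whether a good ELISA titer means TGF-β1 is really neutralized, since binding protein on plastic is easier than beating a receptor to it. That matters for interpreting the experiment, but it doesn't alter our prediction. Even with perfect TGF-β1 blockade, we still receive TGF-β3, stay activated, and lay down collagen that remains there at harvest.

So we should expect blinded histology to show substantial fibrosis in the vaccinated mice, about the same as in carrier and saline controls given carbon tetrachloride, with similar septa, Sirius red area and α-SMA staining. That wouldn't mean the immunization failed. If we did see clear protection against the carrier group, we would test purified serum IgG for neutralization of each isoform, and revisit the assumption that TGF-β3 alone suffices.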